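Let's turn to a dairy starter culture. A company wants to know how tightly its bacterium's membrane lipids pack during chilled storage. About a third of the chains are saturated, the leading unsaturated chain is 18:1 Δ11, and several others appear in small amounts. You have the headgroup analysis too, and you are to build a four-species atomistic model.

Keep only the dominant native chains and your model may stiffen too soon on cooling, because minor chains help frustrate packing. Try 18:1 Δ9 instead of Δ11, since its more central bend can replace that lost disorder. Also hold saturation at one third while matching headgroups. One saturated tail per lipid would give you half, so some lipids must have none. The evidence is mixed and comes from another organism, so compare area, thickness and order with a full-composition simulation at several temperatures, especially the coldest.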